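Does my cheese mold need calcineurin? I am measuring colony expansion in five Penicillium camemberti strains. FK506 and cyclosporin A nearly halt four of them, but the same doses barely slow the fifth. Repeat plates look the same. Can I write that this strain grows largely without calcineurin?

Not yet. Despite using different binding proteins, both drugs can inhibit incompletely in one strain while halting its relatives. Treat the slowing as a probable lower bound, and expect a knockout to look worse. The precedent is slim and from another fungus, so test it: obtain two independent catalytic subunit deletions per background and compare them with untreated and treated parents. A mutant growing worse than its drugged parent suggests incomplete inhibition. Then compare biomass in triplicate shaken flasks, since a mutant's advantage on agar can disappear in liquid.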